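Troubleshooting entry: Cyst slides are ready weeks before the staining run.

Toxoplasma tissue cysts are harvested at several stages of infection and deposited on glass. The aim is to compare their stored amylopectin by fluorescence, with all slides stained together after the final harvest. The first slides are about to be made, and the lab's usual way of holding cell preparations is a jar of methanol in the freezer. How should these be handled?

The polymer being measured is amylopectin, which forms water-insoluble granules. Alcohol is useful for keeping soluble glycogen from leaching, but these granules do not need that protection. Fixing and storing cysts in methanol at −20 °C actually weakens their periodic acid–Schiff (PAS) fluorescence. Relative trends remain, but fixed thresholds make the cysts look poorer in amylopectin.

**Remedy:** Fix the slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then hold them in PBS at 4 °C. Do this for every harvest, and analyze any existing methanol slides separately.

When the collection is complete, proceed as follows.

1. Digest a control overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. Once stained, it should lack most of the signal seen on a buffer-only slide.
2. Wash all slides three times in tap water and apply 0.5% periodic acid for exactly 5 minutes.
3. Apply Schiff reagent, diluted 1:10 in tap water, for exactly 10 minutes in darkness. Check the dilution beforehand against 1:4 and 1:20 for dynamic range.
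4. Wash ten times in tap water and outline the walls with fluorescein-conjugated Dolichos lectin.
5. Image central sections of about 30 random cysts per condition in the red channel, using one nonsaturating exposure.
6. Divide each intensity bin's pixel count by the cyst's total. Start with 8-bit cutoffs of 10, 25 and 50, adjust them to your histograms, then leave them unchanged.

**Cautions:** The evidence for dimming is qualitative, and the cause is unknown. Moving paraformaldehyde-fixed slides into methanol is untested, so do not treat it as a safe compromise. No maximum time in PBS is established either. For a long collection, split one preparation and compare brief with prolonged storage.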